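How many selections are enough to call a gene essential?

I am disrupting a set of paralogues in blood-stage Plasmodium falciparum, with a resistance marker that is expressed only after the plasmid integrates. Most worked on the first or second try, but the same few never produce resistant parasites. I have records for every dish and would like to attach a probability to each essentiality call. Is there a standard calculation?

No number of selections is enough by itself. Multiplying per-dish probabilities assumes independent failures, whereas an ineffective construct or inaccessible locus affects every dish.

Calculate per gene instead. If essential genes never yield integrants, then P(essential | failure) = p / [p + (1 − p)f], where p is the share of your set that is essential and f is how often dispensable genes fail despite repeats. A working value for f is one in six. Support for it is thin, so measure yours on genes already known to be dispensable.

At that value, p = 0.4 gives 80%, but p = 0.05 gives only about 25%. Paralogues that compensate for each other may put you near the low end.

Report your few as "Undetermined (no integrants recovered)". A verified knockout from another lab can resolve one, but a genome-wide prediction cannot. Otherwise, put your effort into inducible excision, confirm that it worked, and track treated and mock-treated parasites for around four cycles. Only a halt in proliferation earns the label essential, and only for asexual growth in your culture conditions.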